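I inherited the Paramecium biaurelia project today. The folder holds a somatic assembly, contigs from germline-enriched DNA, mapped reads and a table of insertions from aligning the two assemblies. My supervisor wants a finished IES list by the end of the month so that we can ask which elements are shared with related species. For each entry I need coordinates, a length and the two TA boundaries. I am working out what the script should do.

My first instinct is to keep each insertion whose removal between TAs recreates the somatic junction. But that equates a gap with an element. If two IESs flank, say, three retained bases, the aligner will merge them. My cut would remove five bases too many, the spacer and one TA, and I would drop both. Later I might misread them as evolutionary losses.

So I need a rejects file. I also need an independent list of places where read alignments pile up and stop, with local reassembly wherever no insertion was reported.

For each leftover, I will look for two close TAs in the somatic junction, even one base apart, and hunt for that same stretch inside the germline segment. I will enter two IESs only if both pieces have TA ends, reach about 26 bp counting one TA, sum to the net insertion, and leave precisely the somatic sequence.

I don't know how often this splits falsely in AT-rich DNA. I will mark ambiguous cases, inspect reads over the spacer and outer junctions, and sequence a few PCR products from another extraction.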